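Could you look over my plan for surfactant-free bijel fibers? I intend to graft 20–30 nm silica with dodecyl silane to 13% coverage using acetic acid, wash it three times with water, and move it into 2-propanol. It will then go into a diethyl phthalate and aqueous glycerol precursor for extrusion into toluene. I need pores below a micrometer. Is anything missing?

Add one step before the alcohol. Three washes leave this silica near pH 3, and particles transferred in that state give uneven fibers with pores up to about 10 µm. Raising the pH to 8 makes the pores roughly ten times smaller, although some aligned water cavities remain.

While the particles are still in water, stir in 0.1 M NaOH a little at a time. Take care not to overshoot, because silica dissolves above pH 10. Stop at pH 8, then centrifuge and redisperse in 2-propanol twice before mixing your precursor.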